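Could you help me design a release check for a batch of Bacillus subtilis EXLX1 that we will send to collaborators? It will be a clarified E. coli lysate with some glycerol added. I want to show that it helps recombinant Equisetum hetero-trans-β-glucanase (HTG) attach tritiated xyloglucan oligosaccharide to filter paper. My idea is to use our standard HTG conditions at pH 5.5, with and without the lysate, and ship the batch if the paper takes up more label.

The extra labelling that EXLX1 produces is greatest at pH 4.5, moderate at pH 6–6.8, and small or missing at pH 5.5, even though HTG itself works best there. Your standard conditions could therefore fail a perfectly good batch, and the most important change is to move to pH 4.5.

You also need a different comparison. Leaving out the lysate removes glycerol and host material along with the expansin, so make an empty-vector lysate in the same way, with the same glycerol content. Keep bovine serum albumin (BSA) in all tubes to control for general protein effects.

1. Prepare 0.45 M sodium succinate with 0.1% BSA. The phosphate in your samples will shift its pH, so adjust it until a scaled-up mock of the complete reaction reads 4.5.
2. Set out 20 mg portions of alkali-treated, washed paper for triplicate tests, controls and inactive-HTG blanks.
3. Wet each with 20 µl of phosphate-buffered saline holding either 400–800 ng of EXLX1 or the equivalent amount of empty-vector lysate.
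4. Add 10 µl of the succinate and BSA mixture, containing HTG and 1 kBq of labelled oligosaccharide. Use inactive HTG for the blanks.
5. Seal the tubes and leave them for 24 hours at 22°C, with an amount of HTG that keeps the reaction linear. Stop with 30% formic acid.
6. Wash the paper in 6 M NaOH for 12 hours at 20°C and then for one hour at 100°C, using alkali-resistant vessels and face protection. Rinse it overnight in running water.
7. Scintillation-count the paper, subtract the blanks, and divide the EXLX1 counts by the empty-vector counts.

An additional tube with EXLX1 but no HTG should show only background. Ship the batch when its ratio at pH 4.5 is reproducibly above 1, and send the assay conditions along with it.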